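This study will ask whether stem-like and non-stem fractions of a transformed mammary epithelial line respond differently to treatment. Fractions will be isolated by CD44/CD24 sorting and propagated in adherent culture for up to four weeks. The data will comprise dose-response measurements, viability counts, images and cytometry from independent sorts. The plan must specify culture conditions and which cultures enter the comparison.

The conventional approach would propagate cells in mammosphere medium and analyse them by their sort labels, but those labels can stop being true. In adherent HMLER cultures, that medium yields a stem-like fraction mixed with epithelial cells, and a dead non-stem fraction, within two weeks. Complete medium with 10% serum sustains both phenotypes for approximately a month and will be our provisional choice.

Because the evidence covers one line and is inconsistent across laboratories, local verification will come first. Fractions exceeding 99.5% purity will spend 14 days attached in each candidate medium. Viability, morphology and marker profiles will be assessed against post-sort values. A medium will qualify if both fractions survive, with stem-like cells remaining mesenchymal and CD24-low and non-stem cells epithelial and CD24-high.

Markers will be remeasured on treatment day using parental gates. Drift will prompt a review of the medium before any re-sort.

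The primary comparison will use verified cultures grown in complete medium, provided it qualifies. If no candidate qualifies, treatment will follow promptly after sorting.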